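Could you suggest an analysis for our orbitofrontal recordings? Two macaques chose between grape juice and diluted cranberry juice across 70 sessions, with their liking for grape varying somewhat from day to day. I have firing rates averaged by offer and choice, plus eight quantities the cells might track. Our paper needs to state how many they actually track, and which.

Decision variables are correlated, so neurons encoding different ones can have very similar response profiles. Shifting preferences blur those profiles further, making real groups easy to merge. A count taken from the best cluster-to-variable match is therefore likely to be low. I would proceed like this.

1. Group sessions sharing trial types and similar relative values. Centre and unit-normalise responses and candidates, mirroring responses to allow negative encoding.
2. Run spherical k-means over a range of cluster counts, and check that clustering beats category-free simulations.
3. For every subset of your eight candidates, label responses by their nearest signed variable. Compare labels with clusters using adjusted mutual information (AMI), averaging pools by size.
4. List the winning subset at each size, noting recurring variables.
5. Determine the size by regression, stopping when another variable explains less than an additional 5% of responses.

An AMI peak at two is compatible with roughly four real variables. That is no established conversion, so simulate known variables with your correlations, noise and daily drift to gauge the shortfall.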